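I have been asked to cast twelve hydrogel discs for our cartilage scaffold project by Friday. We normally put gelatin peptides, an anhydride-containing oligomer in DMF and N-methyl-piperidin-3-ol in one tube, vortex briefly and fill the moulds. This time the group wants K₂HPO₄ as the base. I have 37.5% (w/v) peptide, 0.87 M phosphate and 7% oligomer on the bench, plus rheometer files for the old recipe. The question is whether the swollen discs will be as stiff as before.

Can I just swap bottles? No, because concentrated phosphate throws a white precipitate when it meets the peptide, probably by local salting out. Mixing redissolves it, but with oligomer in the tube, the network would already be forming around that unevenness. I would get soft discs and blame the base.

So the order matters most. For each batch I will add 60 µL of phosphate to 240 µL of peptide and mix thoroughly for at least 30 s, carrying on until it is completely clear. Only then will I add 300 µL of oligomer, start the timer, vortex for 5 s and cast promptly.

Holding the phosphate until the end seems no better, since the solid would have to dissolve mid-reaction, though that is an untested inference. I won't reduce the dose when it clouds, either, because the amines need base to stay reactive.

Setting should take about three times as long, so I will time a spare disc first. After washing, I will compare swollen storage modulus, water content and salt-corrected dry mass with fresh organic-base controls.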